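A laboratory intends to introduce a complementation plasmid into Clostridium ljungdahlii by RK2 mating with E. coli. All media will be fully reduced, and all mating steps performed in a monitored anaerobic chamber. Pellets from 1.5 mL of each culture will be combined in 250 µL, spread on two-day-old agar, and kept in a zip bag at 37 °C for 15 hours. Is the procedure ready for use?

Oxygen is the obvious fear, but the reduced media and monitored chamber answer it. Less conspicuous is that the procedure keeps cells bathed in liquid when they need to be lodged against one another. Conditions that seem gentle can hinder an exchange between neighbours, probably because nothing holds them in place.

Young agar, the suspension and the bag together maintain that bath, and C. ljungdahlii yields fewer transconjugants under wet conditions. With so few recipients as well, the laboratory may recover little or nothing and conclude that the insert is not tolerated.

The procedure needs drier plates and a larger harvest. Store rich, antibiotic-free 1.5% agar for two weeks, or give it one to two days unsealed and inverted at 37 °C, and then reduce it. Collect about 40 mL of recipient at OD600 0.2–0.3 and a similar volume of donor. Spread the combined cells in roughly 100 µL, omit the bag, and let the mixture dry completely during the 15 hours.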